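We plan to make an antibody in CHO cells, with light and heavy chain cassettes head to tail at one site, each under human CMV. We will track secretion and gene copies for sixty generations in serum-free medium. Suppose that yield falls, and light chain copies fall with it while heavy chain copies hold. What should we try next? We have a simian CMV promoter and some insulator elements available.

Most people would suspect promoter silencing, but a silenced gene is still present, so that would not explain falling copy number.

Look instead at the layout, in which the same sequence occurs twice, in the same direction, on either side of the missing DNA. Repeats arranged like this can recombine, leaving one copy and nothing of the interval. If the shortened version lets its carrier multiply faster, it gradually takes over.

Your light chain gene occupies that interval, while the heavy chain gene would survive with a working promoter. Insulators would not remove the repeat. Simian CMV would appear to, but it probably keeps enough short matching stretches to recombine, so you could spend months making a second line with the same fault. In CHO cells this remains a hypothesis. Test it by amplifying from just outside the first promoter into the heavy chain gene, and sequencing any short product, which should contain a single promoter.

If it does, pass over the simian version. In adenoviral vectors, it can recombine with a tandem human CMV despite only about 61% identity, leaving hardly any of the intervening gene after three passages, and no safe level of divergence is known. Rebuild with human CMV on one chain and an unrelated promoter, such as EF1α, on the other, even at some cost in expression. Use different polyadenylation signals, and repeat the copy measurements through generation sixty.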